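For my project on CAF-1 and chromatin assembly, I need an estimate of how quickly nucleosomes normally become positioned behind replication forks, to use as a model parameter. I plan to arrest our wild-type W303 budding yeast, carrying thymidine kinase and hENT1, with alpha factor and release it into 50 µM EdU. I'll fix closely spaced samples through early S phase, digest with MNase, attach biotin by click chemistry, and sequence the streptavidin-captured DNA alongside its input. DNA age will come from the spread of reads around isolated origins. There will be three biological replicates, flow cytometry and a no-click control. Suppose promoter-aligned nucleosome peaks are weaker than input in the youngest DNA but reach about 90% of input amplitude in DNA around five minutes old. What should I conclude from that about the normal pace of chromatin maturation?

A stretch of new DNA only reaches your library if it both contains EdU and resists MNase. Anything behind the fork that is still bare, or wrapped in an unstable intermediate, is likely to be digested before the streptavidin sees it. So your peaks describe where the finished nucleosomes sit, and once you normalize each library to its own depth, you lose most of the information about how many there were.

That matters for CAF-1 because those nucleosomes have two sources. Roughly half ultimately come from parental histones, which tend to be redeposited near their old locations, while the rest need new histones. Imagine that the recycled ones settle within five minutes but new deposition takes fifteen. Your five-minute library would be dominated by recycled nucleosomes and could look nearly mature with many sites still empty. Assembly may well be faster than that, and sharp arrays would lean that way because spacing depends partly on neighbors. But promoter-bound factors and remodelers could position the first nucleosome without a full array.

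The other worries trouble me less. EdU toxicity should mostly emerge after your first early S phase, and flow cytometry will reveal a gross delay. Old chromatin sticking to the beads would mimic maturity, but your no-click control tests that, and the weak youngest peaks argue against it dominating. Cells fire a given origin at different times, so five minutes is an average over a range of ages, which limits precision without erasing the trend. Replicates, though, would all share the same digestion bias.

I would conclude, with reasonable confidence, that the nucleosomes present around promoters near early origins reach nearly normal positions in about five minutes. Use that as your positioning time, and keep the time to full occupancy as a separate, unmeasured parameter. If the model needs that second number, split each fixed sample between MNase and sonication, add an EdU-labeled foreign DNA standard before capture, and follow how much protected DNA you recover per unit of new DNA as it ages.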